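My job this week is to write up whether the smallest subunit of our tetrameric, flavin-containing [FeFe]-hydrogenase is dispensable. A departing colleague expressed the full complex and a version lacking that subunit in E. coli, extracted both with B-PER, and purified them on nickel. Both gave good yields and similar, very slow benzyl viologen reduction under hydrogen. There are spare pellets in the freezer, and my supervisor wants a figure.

Ordinarily I would divide one specific activity by the other and call the subunit dispensable, but two damaged preparations could also look alike. Detergent lysis can lower a complex's activity by well over an order of magnitude without preventing purification. I need a trustworthy full complex before that ratio means anything.

I will take up both pellets in nitrogen-saturated column buffer with 1 mM DTT and 2 mM FMN, then pulse-sonicate in ice water. The open tube makes me nervous, but argon over the pellets, suspensions and extracts should be adequate with those buffers. Then I will purify promptly and remeasure activity per milligram.

Only one enzyme underpins this concern, so I will reserve half the full-complex pellet for B-PER with the same additives. I will also check resin compatibility and try fresh dithionite against none, as its absence reportedly shortens some hydrogenases' working lives.

The figure will compare both constructs under whichever conditions best preserve the full complex. Even then, equal rates would show only that the subunit is unnecessary for dye reduction.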